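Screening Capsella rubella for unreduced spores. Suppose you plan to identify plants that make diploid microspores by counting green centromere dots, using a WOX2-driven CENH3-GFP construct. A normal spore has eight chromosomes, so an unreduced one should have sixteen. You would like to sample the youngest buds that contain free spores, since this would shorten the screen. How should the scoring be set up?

The youngest spores may mislead you. In Arabidopsis, they typically show one native green dot, as do meiocytes and tetrads, until mid-uninucleate development. The reporter becomes countable in late uninucleate spores, with a small shortfall that I suspect comes from overlapping centromeres.

Capsella may differ, and even Arabidopsis results depend on the lab. Image a stage series from nontransgenic and normal diploid reporter plants without altering settings. Screen where the former shows nothing and the latter usually shows eight dots, never more. If no stage qualifies, use chromosome spreads.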